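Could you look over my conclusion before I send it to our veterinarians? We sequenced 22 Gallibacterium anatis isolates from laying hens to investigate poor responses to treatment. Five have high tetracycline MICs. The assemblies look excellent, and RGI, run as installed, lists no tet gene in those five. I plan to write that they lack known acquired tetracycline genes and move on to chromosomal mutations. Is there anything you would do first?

I would check what RGI left out. Its bitscore cutoffs can be tight enough to label a complete, 99%-identical gene Loose, and default output hides that category. Rerun all 22 with `--include_loose`. Shortlist hits with at least 80% identity, 80–120% of reference length and an alignment covering most of the reference, treating those limits as provisional. Run ResFinder on all 22 too, retaining imperfect matches. Accept intact genes that both find, and resolve conflicts by direct alignment. If nothing emerges, tell the veterinarians "not detected", giving versions and thresholds.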